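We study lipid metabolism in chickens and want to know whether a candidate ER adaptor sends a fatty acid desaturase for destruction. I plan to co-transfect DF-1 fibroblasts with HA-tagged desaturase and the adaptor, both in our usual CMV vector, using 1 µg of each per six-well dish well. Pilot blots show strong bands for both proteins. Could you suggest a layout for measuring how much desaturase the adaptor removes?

First move the desaturase to a weaker promoter. The adaptor can keep CMV. A CMV-driven substrate may look stable despite plentiful adaptor, probably because it swamps the cell's own ubiquitination and extraction factors. SFFV U3 is a reasonable candidate, but the evidence is limited and comes from human cells, so verify that it expresses less in DF-1.

Try 50 to 500 ng of desaturase plasmid per well, equalizing total DNA with empty vector. Run each amount with and without a fixed dose of adaptor. Do likewise for an unrelated HA-tagged protein in the same vector.

Divide the desaturase's with-adaptor/without-adaptor ratio by the control's ratio to get the fraction remaining. If this drops as you reduce desaturase, the higher amounts were hiding degradation. Choose the lowest reliably measurable amount where it has flattened out.

Only then vary the adaptor, remembering that an excess can destroy proteins it normally spares. Confirm turnover with a chase, and trust a negative result only if a known sensitive substrate responds.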